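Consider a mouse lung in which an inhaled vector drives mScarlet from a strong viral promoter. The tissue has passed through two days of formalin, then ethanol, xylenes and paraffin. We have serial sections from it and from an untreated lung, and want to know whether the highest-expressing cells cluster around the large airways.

Suppose a cell contains N reporter molecules, each contributing brightness b, and a fraction f remains fluorescent after processing. With tissue background B, its intensity is

I = fNb + B.

The cell is visible when fNb clearly exceeds the variation in B. Going straight to two days of immunostaining assumes that f is zero. Yet visibility depends on the product fN, so a large N can compensate for a small f. Heat retrieval may remove what remains.

It follows that we should look first. Melt the wax at 60°C, then give 3 minutes each in xylene, fresh xylene, 95% ethanol, 75% ethanol and water. Mount in aqueous DAPI antifade and image the red channel by widefield microscopy. The untreated lung, identically exposed, estimates B.

Cells with small N can disappear into background, so immunostain an adjacent section when signal is doubtful or dim cells matter.

Finally, f is unmeasured and can approach zero, and laboratories' experiences differ. Test your processing by comparing direct and antibody images from a known expressing sample.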